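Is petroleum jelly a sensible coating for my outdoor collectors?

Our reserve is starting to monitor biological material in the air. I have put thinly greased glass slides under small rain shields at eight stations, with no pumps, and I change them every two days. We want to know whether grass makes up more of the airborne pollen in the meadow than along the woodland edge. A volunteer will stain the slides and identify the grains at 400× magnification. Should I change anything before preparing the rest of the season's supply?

Best answer: Keep the greased slides.

Coatings become a concern when the catch has to go through DNA extraction and PCR. In airborne vertebrate DNA surveys, paraffin gauze can yield far fewer taxa than dry cotton extracted with DNeasy Blood & Tissue, and adhesive plate seals tend to give non-specific PCR bands. Your volunteer, however, identifies grains by their appearance. Nothing is extracted or amplified, so the coating only needs to hold the pollen and leave it visible. The usual procedure suits your question.

1. Label clean slides and spread a thin, even film of jelly over the same marked area on each. Thick smears make focusing difficult.
2. Carry them in a closed box. Leave one coated slide unexposed in each batch to reveal pollen picked up during preparation.
3. Mount the slides at the same height and orientation in both habitats, and expose them over the same two days. Record the weather and any mowing.
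4. Return them to a slotted box so that their faces do not touch.
5. Add warmed glycerine jelly containing basic fuchsin, lower a coverslip, and let the stain develop.
6. Scan the same number of evenly spaced traverses on each slide at 400×, recording grass grains and all other pollen grains. Hide the station names from the counter if you can.
7. Calculate the grass percentage as 100 × grass grains ÷ total grains. Keep the totals too, because a percentage based on a few grains is unreliable.
8. Compare the habitats over matching dates, treating stations as the replicates. Successive slides from one station are repeated measurements.

Report the result as the share of deposited pollen. Passive slides do not sample a known volume of air, so they cannot give you grains per cubic metre.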